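A condition chosen for one material can leave another far from its best, so that a uniform test makes it look incapable.

Accessible DNA is mapped by letting an enzyme tag it inside nuclei. The customary 37°C suits fresh nuclei, but formaldehyde-fixed ones give stronger promoter signal at 55°C. The extra heat harms fresh samples, possibly because they lack protective crosslinks.

Eggplant breeders raise embryos from the immature pollen in cultured anthers. Some genotypes yield only shapeless tissue on the standard medium, yet form embryos on a dilute one with different hormones. Nobody knows which ingredient is responsible. In both cases, poor performance belongs to the pairing of material and recipe.

Consider a worked case.

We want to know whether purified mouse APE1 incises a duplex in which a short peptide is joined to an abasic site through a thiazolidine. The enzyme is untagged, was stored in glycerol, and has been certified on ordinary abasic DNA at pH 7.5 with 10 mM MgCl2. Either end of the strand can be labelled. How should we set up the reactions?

The only recipe at hand was validated on a different substrate, and borrowing it could hide an activity that needs other conditions. The adduct corresponds to the fixed nuclei or the difficult genotype, and the certification buffer to the standard protocol. We might wrongly conclude that the mouse enzyme cannot cut it.

The parallels cannot say what to change, but human APE1 offers a lead. Even at micromolar concentration it barely cuts this adduct in standard buffer, whereas about 20 nM suffices at pH 6.8 with 0.1 mM MgCl2. The mouse enzyme may behave similarly, so test both buffers. Titrate from 0.1 to 600 nM at 30°C, sample over 40 minutes, and extend the incubation if cutting is slow. Include enzyme-free and ordinary abasic controls. Confirm any incision with a 3′ label, which should reveal an adduct-bearing fragment migrating more slowly than the ordinary product.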